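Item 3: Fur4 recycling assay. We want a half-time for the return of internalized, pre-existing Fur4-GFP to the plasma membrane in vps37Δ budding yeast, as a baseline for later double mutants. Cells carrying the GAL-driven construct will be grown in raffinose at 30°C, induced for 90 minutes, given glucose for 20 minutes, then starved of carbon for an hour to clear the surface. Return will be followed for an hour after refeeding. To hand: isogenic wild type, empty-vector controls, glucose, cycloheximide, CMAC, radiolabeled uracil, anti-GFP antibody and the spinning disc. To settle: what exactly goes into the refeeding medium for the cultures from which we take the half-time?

By refeeding, 80 minutes will have passed since glucose shut off the GAL promoter. Repression takes effect within minutes, and a transcript with a half-life of roughly five to ten minutes will be largely gone after the 20-minute chase. Starvation may preserve some of the remainder, but it does not induce GAL transcription without galactose, and refeeding glucose restores repression. Any new synthesis should be small beside the protein accumulated over 90 minutes of induction.

Would cycloheximide still be useful insurance? It would remove that small contribution, but it also promotes ubiquitination and endocytosis of permeases, including Fur4, over tens of minutes. That is the same timescale as the return being measured, and it acts on the whole pool. Blocking translation also depletes free ubiquitin and interferes with recovery from starvation. The resulting half-time could reflect the drug as much as recycling, and later double mutants might respond to it differently.

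Could older protein arriving for the first time mimic recycling? Secretory transit takes minutes to tens of minutes, so the chase should have cleared most of it, and cycloheximide would not stop the stragglers anyway. Likewise, most GFP will have matured during the 80 minutes, and a translation block would not prevent the rest from doing so.

What about uracil? Standard medium contains about 180 µM, far above Fur4's transport Km of a few micromolar. That much substrate promotes removal of Fur4 from the surface and its sorting toward degradation, opposing the return. Radiolabeled uracil therefore belongs only in withdrawn aliquots, if uptake is measured. CMAC is also unnecessary in the timed cultures, since the quantity wanted is surface recovery.

Glucose itself will not be limiting, because a dilute culture consumes only a small fraction of 20 g/L in an hour. It supplies both the trigger for return and continued repression of the construct.

Refeed with prewarmed, uracil-free synthetic medium containing 2% glucose and the usual nitrogen source and other supplements, with no cycloheximide.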